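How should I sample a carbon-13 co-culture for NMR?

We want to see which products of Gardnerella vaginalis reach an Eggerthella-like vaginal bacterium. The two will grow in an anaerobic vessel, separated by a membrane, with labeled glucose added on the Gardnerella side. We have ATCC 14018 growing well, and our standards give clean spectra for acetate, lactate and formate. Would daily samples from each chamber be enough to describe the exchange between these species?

Change the donor before settling the schedule. ATCC 14018 releases no detectable formate, probably because a premature stop interrupts its pyruvate formate-lyase gene. Your recipient can consume formate, so you would miss that exchange however often you sampled. Try UPII 315-A, which secretes it as other Gardnerella do. Inspect that strain's own genes for stops, frameshifts and truncations in each pathway you intend to trace. Then, before spending any label, confirm the products in triplicate 48-hour cultures, subtracting uninoculated medium. Being the type strain matters only among candidates that pass these checks.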